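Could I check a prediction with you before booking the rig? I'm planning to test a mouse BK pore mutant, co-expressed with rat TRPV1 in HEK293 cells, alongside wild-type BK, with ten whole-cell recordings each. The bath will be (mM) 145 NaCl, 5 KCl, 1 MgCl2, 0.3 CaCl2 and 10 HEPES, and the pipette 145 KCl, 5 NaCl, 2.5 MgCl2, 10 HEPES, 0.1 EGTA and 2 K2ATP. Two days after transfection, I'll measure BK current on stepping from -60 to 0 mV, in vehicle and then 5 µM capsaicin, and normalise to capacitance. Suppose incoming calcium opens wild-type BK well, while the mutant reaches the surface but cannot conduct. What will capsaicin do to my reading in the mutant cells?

Let's start with the driving forces at 0 mV. With 145 mM potassium inside and 5 mM outside, potassium reverses near -85 mV, so open BK channels give a strong outward current. TRPV1 barely distinguishes sodium from potassium, and we have about 150 mM monovalent cation on each side with little calcium, so it should reverse within a few millivolts of zero.

Could TRPV1 still supply much of our apparent BK signal? Suppose capsaicin draws 2 nA inward at -60 mV, which is about 33 nS. Allowing for outward rectification and a 2 to 3 mV mismatch, we get roughly 0.1 to 0.2 nA of either sign at the test potential. Just 30 nS of BK would give about 2.5 nA. To rival that, TRPV1 would need to sit tens of millivolts from reversal, which these solutions make unlikely.

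We should also ask what the usual step measurement assumes. It was developed for membranes whose channels are mostly shut at the holding potential, making the holding current a harmless baseline. Our cells meet that condition in vehicle, but in capsaicin TRPV1 is open at -60 mV. If we zeroed on that baseline, losing the inward current would look like gaining an outward one. So we read the absolute current at 0 mV, without P/N subtraction. The method also assumes little native calcium-activated current, and HEK293 cells generally have little compared with overexpressed BK.

We therefore expect capsaicin to leave the mutant's current density at 0 mV close to its small vehicle value, while wild-type cells show a large outward increase. The mutant cells should still develop a clear inward current at -60 mV, which confirms that TRPV1 responded in each cell. You can book the rig on that prediction.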